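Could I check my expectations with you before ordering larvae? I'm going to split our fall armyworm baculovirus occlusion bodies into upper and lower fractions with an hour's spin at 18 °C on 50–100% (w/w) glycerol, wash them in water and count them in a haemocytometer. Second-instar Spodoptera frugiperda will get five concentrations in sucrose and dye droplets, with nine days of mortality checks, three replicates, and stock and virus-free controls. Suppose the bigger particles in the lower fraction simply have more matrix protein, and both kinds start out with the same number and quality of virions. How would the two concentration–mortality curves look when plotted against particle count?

Let's start with what a larva actually swallows. At a given particle concentration, larvae drinking similar volumes take in the same average number of occlusion bodies from either fraction. The alkaline midgut dissolves the matrix, and the released virions start the infection. If we give each particle the same number and quality of virions, we have delivered the same infectious dose, whatever the amount of packaging.

Now, could the hour in concentrated glycerol spoil that equality? The lower fraction does reach stronger glycerol, so we can't simply assume any damage would cancel. But to shift one curve noticeably in this sort of assay, we would need to lose roughly half the activity in that fraction alone. These virions sit inside a tough protein crystal, glycerol generally stabilises proteins and is used to store occlusion bodies, and our exposure is brief, cool and followed by washing. A loss that large is unlikely, and the stock control would reveal substantial damage from handling.

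We might also wonder whether the bigger particles dissolve too slowly to release their virions before leaving the gut. Dissolution at midgut pH takes something like minutes, while food passage takes roughly tens of minutes or longer. A modestly thicker matrix should therefore cost us little, and any brief delay would be invisible in nine-day mortality.

So let's draw mortality against log particle concentration. We get two rising sigmoid curves lying essentially on top of each other, with similar slopes, similar LC50 values and a relative potency near one. The stock should fall in about the same place, with the virus-free controls near zero mortality. The bigger particles would look less potent per microgram of protein, but per counted particle we expect no difference.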